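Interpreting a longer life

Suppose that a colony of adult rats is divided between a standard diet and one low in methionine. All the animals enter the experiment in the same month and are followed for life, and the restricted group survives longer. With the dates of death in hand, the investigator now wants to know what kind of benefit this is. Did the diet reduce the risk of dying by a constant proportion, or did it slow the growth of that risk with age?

These alternatives correspond to the parameters of the Gompertz hazard, h(t) = a·exp(bt), which makes it tempting to test both and name the significant one. However, the estimates are coupled. Extra early deaths among treated rats raise a and flatten b, whereas unusually few do the reverse. Two cohorts can thus agree on the hazard ratio yet disagree sharply about its source, each with narrow intervals.

A single experiment should therefore report extended survival, supported by a Cox model and survival curves, and leave the diet unclassified. Baseline hazard and doubling time, ln(2)/b, estimated from diet onset, are presented jointly with intervals as features of that cohort.

Classification requires an independent cohort, fitted separately. Compare the treatment effects on slope using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and treat the log baseline effects likewise. An effect earns its label by recurring in both direction and approximate size.

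The supporting evidence is narrow, coming from female mice, and does not establish whether such disagreements reflect husbandry or fitting artifacts. Replication tests the matter for the diet at hand.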